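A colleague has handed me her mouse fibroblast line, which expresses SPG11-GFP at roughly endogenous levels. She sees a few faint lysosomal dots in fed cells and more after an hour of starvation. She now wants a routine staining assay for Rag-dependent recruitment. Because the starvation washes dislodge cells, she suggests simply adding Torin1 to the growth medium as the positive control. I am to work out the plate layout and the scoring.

The usual shortcut is to let an mTOR inhibitor stand in for starvation, and its flaw is that they leave mTORC1 in different places. Starvation releases it from lysosomes, while inhibitors can trap it there, possibly shutting out other Rag partners. In HeLa cells, an hour of inhibitor pushes AP-5/SPG11/SPG15 below its fed level. Her positive control could erase the dots. I can't assume fibroblasts behave identically, so I'll keep starvation and test the drug.

1. I'll list activity, Rag state and location separately. Fed cells should have active kinase, active Rags and lysosomal mTORC1. Starved cells should have low activity, inactive Rags and dispersed mTORC1. Drugged cells should have low activity, active Rags and trapped mTORC1, so I provisionally predict less SPG11.

2. I'll give one hour of vehicle, starvation, 250 nM Torin1 or 200 ng/ml rapamycin, then stain GFP, LAMP1 and mTOR. A phosphorylation blot couldn't tell me whether the kinase had left.

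3. To make a decrease visible, I'll boost the faint tag with anti-GFP and use RagC knockdown to find the bottom of the assay.

4. I'll score dots per cell at a fixed threshold, zeros included, and calculate treated mean divided by vehicle mean for each replicate. A ratio below one means loss. Overall brightness won't do, because released protein can make a cell look brighter.

5. If the drugs lower the count, I'll repeat them after RAPTOR knockdown, which removes lysosomal mTORC1. The loss should vanish if trapped kinase causes it, although this rescue is only a proposed test.

I'll describe competition cautiously. Direct binding to the Rags is unproven, RAPTOR knockdown alone doesn't visibly raise SPG15 recruitment, and GDP-locked RagC brings both SPG15 and mTORC1 to the same organelles. For now, she needs gentler washes and a starved positive control.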